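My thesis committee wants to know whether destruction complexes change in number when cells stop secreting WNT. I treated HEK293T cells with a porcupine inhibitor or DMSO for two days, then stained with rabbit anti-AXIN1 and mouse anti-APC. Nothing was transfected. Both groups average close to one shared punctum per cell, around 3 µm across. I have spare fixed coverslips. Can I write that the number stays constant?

Not yet, because you may have counted the same kind of aggregate in both groups. HEK293T makes adenoviral E1B-55k, which pulls AXIN1, APC, DVL2 and tankyrase together even in untransfected cells, generally into one perinuclear body of 1–4 µm. Experience varies across labs and location is inconclusive, so check your spares.

Stain them for E1B-55k and AXIN1, adding APC by direct conjugate if hosts conflict. Take the E1B-55k threshold from a line without it. Outline the signal in three dimensions, fill holes to capture the core, and pad for resolution and registration error. Look over these outlines, because their accuracy has not been established. Count overlapping puncta in their own category, and only then threshold the fainter ones. Compare both categories and diffuse signal across at least 100 cells per treatment.

Next, repeat the treatment with two independent E1B-55k siRNAs and a control, blotting at roughly 72 hours and masking any rods. Claim a constant number of candidate complexes only if it holds there and in an unrelated WNT-responsive line lacking E1B-55k.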